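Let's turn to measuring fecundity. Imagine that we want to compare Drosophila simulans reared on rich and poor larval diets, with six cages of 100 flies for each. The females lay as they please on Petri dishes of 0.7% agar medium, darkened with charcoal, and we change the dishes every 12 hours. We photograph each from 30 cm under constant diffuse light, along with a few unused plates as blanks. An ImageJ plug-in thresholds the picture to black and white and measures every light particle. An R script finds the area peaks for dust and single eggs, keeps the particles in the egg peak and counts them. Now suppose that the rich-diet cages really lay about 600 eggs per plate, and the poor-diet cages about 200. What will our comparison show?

Let's follow an egg into the picture. Charcoal supplies contrast, and diffuse light limits glare. The soft agar also lets females push eggs partly under, shrinking their visible area, but that should cost both diets a similar fraction. Unused blanks reveal dust, though they cannot show what laying does to the surface.

That surface also guides where females lay. They favour rims, blemishes and spots already used, and thresholding fuses touching eggs into one oversized particle. Our script then discards the whole clump.

How much could we lose? On a 9 cm dish, 600 eggs cover roughly 1% of the area, so random placement would put only about 3–4% in contact. But if laying concentrates in a tenth of the surface, which is plausible, we lose roughly 30% at 600 eggs and 11% at 200. We would count about 420 against 180.

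So we should see the rich diet ahead, but probably by less than the true threefold, around 2.4-fold in that illustration. To recover the real ratio, we should keep the larger particles, divide their area by the single-egg area, and calibrate against hand counts of both sparse and crowded plates.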